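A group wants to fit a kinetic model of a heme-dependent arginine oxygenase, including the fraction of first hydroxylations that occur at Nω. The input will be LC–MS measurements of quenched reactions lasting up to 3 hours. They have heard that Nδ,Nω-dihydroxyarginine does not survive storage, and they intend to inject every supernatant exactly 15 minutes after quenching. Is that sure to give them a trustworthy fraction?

No, although it is the right thing to try first. At room temperature, these supernatants lose all their dihydroxyarginine within a week while the summed monohydroxy signal rises, in all likelihood because the product reverts without enzyme.

Consider what could contribute to the measured amount M of one isomer:

M = E + B + S.

Here E is the net amount supplied directly by the enzyme, B is any amount supplied by breakdown during incubation, and S is the gain after quenching. The obvious fit assumes that M equals E. A short, fixed delay aims to keep S small and comparable between samples, but it cannot remove B. A substrate-only control estimates neither B nor S, because it contains no dihydroxy product.

Removing the protein stops further enzymatic supply, which gives a way to measure how fast the isomer appears without it.

1. Seal replicate aliquots of quenched, protein-free supernatant with an internal standard to correct for drift and evaporation.
2. Analyze them immediately, after 3 hours and after a week at room temperature.
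3. Quantify dihydroxyarginine and each coeluting monohydroxy isomer, using MS/MS fragments matched to synthetic standards.
4. For each isomer, calculate R = [M(3 hours) − M(fresh)] / M(fresh).

The 3-hour interval matches the time available for B to accumulate. If R approaches or exceeds one while dihydroxyarginine falls, growth is fast enough to explain the fresh level, and breakdown is the best reading. If R is far below one, look for direct formation at early reaction times. The comparison is approximate, since a quenched mixture differs from a running reaction. The week-old sample cannot substitute, as even a process too slow to matter in the assay could show up by then.

For Nω, the odds favor breakdown over slow direct hydroxylation. The group should try the 15-minute schedule, but fit a direct Nω branch only if R and the early time points support one.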